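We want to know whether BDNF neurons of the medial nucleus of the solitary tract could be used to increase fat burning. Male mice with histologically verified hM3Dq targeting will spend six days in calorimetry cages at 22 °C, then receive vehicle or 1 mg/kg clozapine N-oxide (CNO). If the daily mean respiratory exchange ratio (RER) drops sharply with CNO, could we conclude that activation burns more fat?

Spread of the receptor into neighbouring nuclei would be the usual concern, but the histology covers that.

What remains is a strong stimulus judged by a proportion. Intense activation can tip an animal into a different overall state, and when total activity shrinks, one component can take a larger share without growing at all.

RER reports fat's share of the fuel. A mouse that is cooling and spending little energy can have a very low RER while burning no extra fat, so the proposed conclusion could mistake energy saving for fat disposal.

In these neurons, 1 mg/kg CNO lowers expenditure and temperature, probably by pushing mice towards torpor. Titrate through 0.3 and 0.1 to about 0.03 mg/kg, following hourly expenditure and measuring temperature before dosing and after 2 and 24 hours. Calculate fat oxidation in mg/h as 1.67 × (VO2 − VCO2), with gas exchange in ml/h. Since eating less also lowers RER, repeat the comparison with food removed an hour before daytime dosing. Rest any claim about fuel on a dose that leaves expenditure and temperature intact.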